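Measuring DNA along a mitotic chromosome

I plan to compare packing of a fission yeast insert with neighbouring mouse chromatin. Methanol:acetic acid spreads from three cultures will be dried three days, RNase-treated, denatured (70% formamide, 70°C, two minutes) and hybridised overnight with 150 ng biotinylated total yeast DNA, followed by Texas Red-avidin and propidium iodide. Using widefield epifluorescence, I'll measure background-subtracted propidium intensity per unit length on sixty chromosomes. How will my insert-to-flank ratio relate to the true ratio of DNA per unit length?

Let's follow the DNA from the chromosome to the camera. Fixation and drying remove some protein and flatten the chromosome, but leave most DNA in place. RNase removes RNA that would otherwise bind propidium. Hot formamide separates strands and extracts some DNA, though insert and flank get the same treatment, so most of that should cancel.

Hybridisation is the first step that singles out the insert. Could the probe add DNA, restore duplex or swell the region? It could raise propidium binding somewhat, but a large effect requires probe to occupy a substantial fraction of the target. In fixed chromatin we expect limited occupancy, and shape is mostly set by the earlier treatments, so this is probably secondary.

Next we coat the insert with Texas Red, add propidium and follow the photons. Texas Red emits at about 615 nm and DNA-bound propidium at about 617 nm. The green light normally used for propidium also excites Texas Red, and ordinary widefield filters pass both emissions. Our flank therefore contributes propidium alone, while our insert contributes propidium plus Texas Red. Subtracting the background beside the chromosome leaves all that extra light in the numerator.

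How much would matter? As an illustration, if the true ratio were 0.6 and Texas Red added 40% of the flank signal, we would read 1.0 and miss the difference entirely. The actual contribution depends on our filters and labelling, but a probe painting the whole insert could easily be bright enough to matter.

So we should expect our ratio to overestimate the true DNA per unit length, making a real dip shrink, vanish or even become a peak. We should replace Texas Red with fluorescein-avidin, use a red bandpass filter for propidium, and confirm negligible bleed-through on a slide without propidium. Alternatively, we can image propidium before FISH and relocate the same chromosomes afterwards, which also avoids any effect of hybridisation.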